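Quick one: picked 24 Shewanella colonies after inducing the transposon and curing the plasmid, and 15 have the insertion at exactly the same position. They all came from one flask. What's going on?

They're almost certainly siblings. One cell transposed early, probably through leaky expression before induction, and its descendants took over during growth and curing. A growth advantage could have helped, so check which gene is hit. A true hotspot is much less likely, unless the same site recurs in independently started cultures.

Next time, start six to ten cultures from separate fresh transformants, keep the transposase repressed until induction, and minimise outgrowth. Plate soon after inducing, cure on plates if possible, and map a few colonies from each culture before pooling.

Run a junction PCR for that insertion on your uninduced stock, and replace the stock if it's positive. If jackpots persist, switch to suicide-vector delivery with a short mating.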